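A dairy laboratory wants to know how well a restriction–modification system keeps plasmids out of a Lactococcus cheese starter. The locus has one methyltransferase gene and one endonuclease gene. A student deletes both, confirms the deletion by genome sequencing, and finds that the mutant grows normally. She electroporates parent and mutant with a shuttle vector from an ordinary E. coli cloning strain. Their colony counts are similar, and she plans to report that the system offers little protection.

**1. Why should she first inactivate the endonuclease alone?**

Doing so removes cutting while preserving methylation. Losing the methyltransferase can switch on a silenced methylation-dependent (Type IV) nuclease, which attacks plasmid methylated by E. coli Dcm or by the parent. Her similar counts could therefore mean that one strong barrier replaced another. Sequencing and normal growth cannot exclude this, because no further mutation is needed and the mutant's chromosome lacks the targeted mark. How often it happens is unknown, so she must test for it.

**2. How should she measure restriction?**

She should prepare the same vector from E. coli, the parent and the whole-locus mutant, ideally adding methylation-deficient E. coli, and transform all three Lactococcus strains with each preparation. For plasmid with unprotected sites, fold restriction is transformants per microgram in the endonuclease-only mutant divided by that in the parent. She should calculate intervals on log-transformed efficiencies and check that parent-derived plasmid gives a ratio near one.

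Only a ratio tightly around one with unprotected DNA supports weak restriction. Her present data show unchanged net transformation and leave the system's contribution undetermined.

**3. How can she tell whether a second barrier appeared?**

She should compare DNA sources within the whole-locus mutant. A strong preference for its own plasmid over the parent's suggests methylation-dependent restriction. If passage through E. coli erases that advantage, the cause is modification rather than plasmid mutation.

Next, she should express the methyltransferase alone in that mutant while growing competent cells, alongside an empty-vector control. Repression predicts better transformation with methylated plasmid and no change with the mutant's own.

If these tests are positive, she should compare transcriptomes under those growth conditions and search genome-wide for upregulated nucleases. Deleting the candidate in the whole-locus mutant should abolish the source effect, and a promoter reporter with and without an intact methylation site tests for direct repression. If instead both mutants behave alike across sources, her original comparison was adequate.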